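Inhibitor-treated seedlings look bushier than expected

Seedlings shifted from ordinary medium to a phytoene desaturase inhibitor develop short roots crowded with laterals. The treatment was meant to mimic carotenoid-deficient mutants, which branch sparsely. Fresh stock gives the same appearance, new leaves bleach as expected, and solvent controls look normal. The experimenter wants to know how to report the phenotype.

Explanation: Lifelong deficiency does not predict the first days of inhibition. Sudden treatment appears to raise root auxin briefly, and tissue already formed produces more laterals. Sparse branching develops on the portion that grows afterwards. Writing off the crowding as mere shortening therefore overlooks a true increase.

Action: Dot the plate at every root tip when shifting the seedlings, then take daily pictures. For plates already running, estimate that position from root length at the shift. After roughly three to four days, tally emerged laterals shootward and rootward of the dot, and measure both stretches. Set each against the same stretch in solvent controls. Adjust the scoring day if your pictures show different timing.

Interpretation: A larger shootward tally demonstrates induction, because no division by length is involved. Report it alongside any rootward decline. Adding the tallies may hide both effects, and reporting the rootward one alone hides the induction. Stage primordia before claiming that more laterals were initiated, since they may simply have emerged sooner.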